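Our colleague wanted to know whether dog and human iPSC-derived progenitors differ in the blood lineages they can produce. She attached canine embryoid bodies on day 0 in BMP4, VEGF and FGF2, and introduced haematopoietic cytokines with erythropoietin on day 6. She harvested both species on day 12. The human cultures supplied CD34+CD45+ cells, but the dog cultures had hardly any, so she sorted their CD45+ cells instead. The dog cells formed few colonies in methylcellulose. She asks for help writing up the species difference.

The dog sample contained CD45+ cells but almost no double positives on day 12, which is how these cultures look after the progenitors have passed. Canine CD34+CD45+ cells are most evident on days 6–7 and can be lost by day 9, even as floating cells increase. She has probably compared human progenitors with more differentiated dog cells, so the colony counts cannot support a species difference.

She should repeat the canine arm before writing. Daily staining on days 5–9 will locate the highest yield, calculated as viable cells per well times the double-positive fraction. The default harvest is day 7, although the cytokines have only just been added. She should sort live, single CD34+CD45+ cells from both species, plate equal numbers, and score colonies after 14 days.

The samples must be matched by stage and potential. The dog cells appear to be primitive-like, so definitive human progenitors would be an unfair comparator. The canine timing also rests on one protocol and apparently one line, and it cannot yet be attributed to species alone.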